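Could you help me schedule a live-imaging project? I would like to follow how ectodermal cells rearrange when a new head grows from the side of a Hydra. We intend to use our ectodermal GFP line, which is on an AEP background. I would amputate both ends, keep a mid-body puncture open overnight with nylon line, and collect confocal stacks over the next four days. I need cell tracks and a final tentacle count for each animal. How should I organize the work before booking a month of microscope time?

Make the booking depend on a small pilot beside the Basel strain. Among Hydra vulgaris strains, Basel and 105 form ectopic oral structures after this operation, but AEP does not. Whether AEP-derived transgenics share that failure is not established, and if yours does, you will have no lateral head to film.

1. Obtain Basel and keep it under the same conditions as your GFP line. It will let you distinguish an unresponsive stock from a problem with the procedure.

2. Take about 30 animals of each stock and remove both head and foot. Keep some additional animals intact, to be impaled as negative controls. Even Basel makes no ectopic structures with its ends in place.

3. Immediately after cutting each animal, pass 0.3 mm fishing line transversely through the middle of its body column. Pierce the intact controls in the same way.

4. Withdraw the line after 12 hours. Time this properly, for example from eight in the evening to eight in the morning. Exclude any animal that has healed around the line.

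5. On day four, count ectopic tentacles under a dissecting microscope. Leave out those of the normal head regenerating at the oral end.

Do not shorten the pilot by substituting an early Wnt stain or qPCR. Impalement raises Wnt pathway expression in AEP as well as in the two responsive strains, so a positive signal would not tell you that a head is coming.

Let the tentacle counts settle the booking. If the GFP line responds, reserve the confocal and use that line. If neither stock responds, check your technique and culture conditions, then repeat the pilot. If only Basel responds, move the project to Basel and arrange a way to label its cells before you reserve the month.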